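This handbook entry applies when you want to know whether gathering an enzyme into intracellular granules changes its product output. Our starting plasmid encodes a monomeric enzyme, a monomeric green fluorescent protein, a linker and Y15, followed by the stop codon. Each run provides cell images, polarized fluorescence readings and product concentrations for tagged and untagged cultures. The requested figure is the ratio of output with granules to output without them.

Move Y15 to the N-terminus, or follow it with HA, before comparing output.

1. Rebuild the plasmid, because Y15 at the very C-terminus can assemble weakly, making clustering seem ineffective.
2. Compare both layouts with the original at matched expression, because evidence across cargoes is thin.
3. Look for anisotropy below that of untagged protein, because monomeric fusions can cluster while looking diffuse.
4. Co-express a Y15-tagged tetrameric scaffold, because visible granules appear to require cargo oligomerization.
5. Calculate the ratio once the enzyme demonstrably enters granules, so that it answers the intended question.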